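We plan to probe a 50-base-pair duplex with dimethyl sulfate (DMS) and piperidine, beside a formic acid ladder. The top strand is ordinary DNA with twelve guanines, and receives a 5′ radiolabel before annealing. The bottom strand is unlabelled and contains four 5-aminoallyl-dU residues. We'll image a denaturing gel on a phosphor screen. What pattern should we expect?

Putting a modified molecule through reactive chemistry does raise the possibility of unplanned products being mistaken for expected ones. Peptides, for instance, can acquire misleading extra mass peaks when aldehyde traces in an amine base attack their amino ends. Similarly, aminoallyl-dU adds bands to both DMS and formic acid lanes, although its mechanism is unknown.

For that to confuse a gel, the extra cut must occur in a strand that you can see. Your modified residues are all on the unlabelled strand, which separates from its partner during denaturation. Its fragments leave no image.

Read the gel normally, then. Within the resolved region, expect the top strand's A and G positions in the ladder, its guanines in the DMS lane, and gaps at its C and T positions.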